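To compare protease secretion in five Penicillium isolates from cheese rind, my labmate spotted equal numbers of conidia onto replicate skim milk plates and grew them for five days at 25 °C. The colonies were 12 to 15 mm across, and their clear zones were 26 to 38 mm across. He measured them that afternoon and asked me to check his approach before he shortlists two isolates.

Most people would score straight from the incubator, and here that is right. It becomes misleading when a spreading fungus covers the agar it has cleared, in which case a week at 4 °C can halt growth while the halo develops. His clear zones already extend well beyond every colony, so that hold is unnecessary. He should report colony diameter C, clearing diameter H, and halo width, (H − C)/2, then shortlist from the replicate means. Halos are a rough screen, so he should confirm his choices by assaying culture supernatants.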